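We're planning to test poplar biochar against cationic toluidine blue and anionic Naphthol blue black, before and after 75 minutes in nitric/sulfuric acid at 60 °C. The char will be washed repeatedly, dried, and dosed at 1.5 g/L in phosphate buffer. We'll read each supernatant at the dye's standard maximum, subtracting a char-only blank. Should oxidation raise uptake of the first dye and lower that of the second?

Your prediction concerns the solid, but your evidence will come from a liquid whose composition the treatment may also change. Detectors often respond less to the same amount of analyte when it arrives in mixed company. Certain plasma amino acids, for instance, give larger mass spectrometry peaks once most sodium is gone, probably because they then ionize more readily.

Your equivalent of sodium is soluble brown material from the char. If it lowers the readings, both dyes will look better adsorbed than they are, inflating the gain you expect from surface charge and perhaps concealing the loss.

Your oxidation is harsh enough to release such material even after washing. It apparently binds both dyes, despite their opposite charges, and shifts both bands about 35 nm to longer wavelengths. The blank accounts for the brown color alone.

So hold back the percentages until you have scanned each supernatant, a dye-only control and a leachate made at 1.5 g/L for the same contact time. Check known dye additions to that leachate too. Corrected peak position, shape and response should agree with buffer standards within replicate scatter. Where a band shifts, report that this assay cannot quantify adsorption.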